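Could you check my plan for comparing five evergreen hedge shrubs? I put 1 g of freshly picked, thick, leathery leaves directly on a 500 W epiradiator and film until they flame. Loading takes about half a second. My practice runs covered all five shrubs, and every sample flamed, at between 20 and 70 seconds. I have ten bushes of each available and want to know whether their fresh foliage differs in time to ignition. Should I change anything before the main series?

Most people would lay the leaves on the disc and time the first flame, and that is the right approach here.

Direct contact causes trouble with fine fuels such as grass blades, which can ignite during placement and leave no delay to compare. Those need gentler heating on a raised mesh. Your quickest sample took 20 seconds, about forty times your loading time, and even your slowest one flamed. You already have a measurable range, so keep your arrangement.

Let the disc reach a steady temperature, clear the residue between runs, and keep sample mass, spread and airflow constant. Store the leaves sealed, test them promptly, and mix the species in random order. Calculate each delay as the frames from placement to first flame divided by the frame rate.

Use the variance of your practice runs to check that ten bushes will be enough, then compare species with the bush as the replicate. Weigh and dry a spare portion from each, because water content may explain much of any difference.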